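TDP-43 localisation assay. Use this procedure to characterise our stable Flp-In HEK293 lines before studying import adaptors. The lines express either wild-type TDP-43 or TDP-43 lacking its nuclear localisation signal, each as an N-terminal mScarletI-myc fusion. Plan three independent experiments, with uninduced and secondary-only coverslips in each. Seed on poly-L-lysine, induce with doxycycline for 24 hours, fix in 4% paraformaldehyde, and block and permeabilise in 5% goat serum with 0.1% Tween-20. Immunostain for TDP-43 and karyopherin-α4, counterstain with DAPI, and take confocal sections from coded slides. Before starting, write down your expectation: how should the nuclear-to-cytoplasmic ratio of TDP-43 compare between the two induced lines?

Expect a clearly higher nuclear-to-cytoplasmic ratio in the wild-type line. Wild-type TDP-43 is imported through its nuclear localisation signal by karyopherin-α/β1 and should be mainly nuclear. Without that signal, much of the induced protein should remain in the cytoplasm. The mutant line will still show some nuclear staining, because the antibody also detects endogenous TDP-43 and some fusion protein can enter slowly without the signal.

Consider whether the mScarletI-myc tag could dictate localisation instead. To erase the difference, it would have to either block import of the wild-type protein or carry the mutant into the nucleus. Neither is likely. mScarletI is a monomeric protein with no targeting sequence, and the myc epitope does not include the import signal of c-Myc. The TDP-43 signal lies in a flexible stretch at about residues 82–98, separated from the tag by the folded N-terminal domain, so it should remain accessible. The tag does bring the protein to roughly 70 kDa, which slows passive movement through nuclear pores, but karyopherins readily carry cargo of that size. Both lines also have the same tag in the same position, so a modest effect on absolute ratios would leave their order unchanged.

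The expectation therefore stands. Record the prediction as a ratio well above one for induced wild-type cells and a markedly lower ratio for the mutant, with obvious cytoplasmic signal in both the TDP-43 and mScarletI channels. Uninduced cells of both lines should show mainly nuclear staining.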